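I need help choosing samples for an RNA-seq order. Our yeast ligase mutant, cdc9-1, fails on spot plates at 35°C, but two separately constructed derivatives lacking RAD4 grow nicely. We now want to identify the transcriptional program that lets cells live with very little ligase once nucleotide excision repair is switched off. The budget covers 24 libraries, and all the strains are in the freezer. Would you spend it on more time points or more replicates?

Hold the order until you have a ligase immunoblot. Your design assumes that the growing strains contain very little ligase. If they have recovered it, those libraries cannot reveal how cells tolerate its absence. Constructing the strain twice offers little protection, since ligase deficiency both causes mutations and favors any that relieve it.

Revive the exact derivatives you spotted, alongside cdc9-1 and wild type. Grow them at permissive temperature, give them three hours at 35°C, and probe for Cdc9 and a loading control. Confirm depletion in cdc9-1, then compare each derivative against that lane.

If ligase is restored, drop those strains from this experiment. A backcross, RAD4 add-back and sequencing of the ligase allele can help distinguish an acquired suppressor from an effect of the deletion.

If ligase remains low, check that rescue tracks with rad4Δ, reverses with RAD4, and also occurs with rad2Δ. Avoid RAD1 and RAD10, which also serve recombination. Once those tests pass, I would sequence wild type, both single mutants and the double, at two temperatures in triplicate.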